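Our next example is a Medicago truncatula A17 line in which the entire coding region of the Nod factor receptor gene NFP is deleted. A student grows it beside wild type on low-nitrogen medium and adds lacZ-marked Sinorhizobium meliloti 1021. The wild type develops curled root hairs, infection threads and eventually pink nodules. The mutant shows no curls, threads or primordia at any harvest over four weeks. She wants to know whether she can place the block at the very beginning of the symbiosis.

A nodulation time course records how one plant genotype behaves with one bacterial partner. That matters most when the mutant gene retains some activity. A less effective partner, which 1021 is for A17, can then make a modest impairment look like a severe early one, although the wild type keeps normal time. For such an allele, you would run a highly compatible strain such as WSM419 alongside before naming a stage.

Now look at what our student has. The coding region is gone. There is no weakened receptor for a better partner to stimulate, and this receptor is required for the plant's first responses to Nod factors. Her roots agree with that, since they never start the process at all. She can proceed with the ordinary analysis.

First, she checks that the scored plants are homozygous for the deletion. If this is a newly isolated line, she also ties the phenotype to NFP by complementation, as she would for any mutant.

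Second, she confirms that the wild type nodulated in every batch, which shows that the inoculum was viable and the conditions permitted nodulation.

Third, she tabulates curls and stained threads per root from the earliest harvest, around day 3, followed by primordia, white nodules and pink nodules from the later ones. The empty roots at four weeks help her distinguish a block from a lag.

Fourth, she identifies the earliest missing event, which here is root hair curling. With no nodules, she has nothing to section or assay for fixation.

Finally, she writes that the deletion line, inoculated with 1021, was blocked before root hair curling and formed no primordia. This cannot tell her whether the protein also works later, because these plants never get that far. But she asked where this line stops, and her reading is right.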